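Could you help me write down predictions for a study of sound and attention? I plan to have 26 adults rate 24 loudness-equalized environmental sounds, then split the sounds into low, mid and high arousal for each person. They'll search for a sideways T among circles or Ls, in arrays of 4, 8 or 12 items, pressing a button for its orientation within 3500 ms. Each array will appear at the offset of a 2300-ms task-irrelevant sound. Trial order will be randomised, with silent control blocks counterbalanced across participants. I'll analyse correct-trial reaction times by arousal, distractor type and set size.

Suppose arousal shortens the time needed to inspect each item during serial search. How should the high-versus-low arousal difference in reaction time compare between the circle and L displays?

Reaction time in search is roughly a fixed cost plus the number of items inspected multiplied by the time per item. A T among circles pops out, so about one item needs inspecting at any set size. Among Ls, serial search covers about half the array on average, or 2.5, 4.5 and 6.5 items here.

The high-arousal advantage should therefore be larger with Ls and grow with set size, while staying small and flat with circles. An illustrative saving of 5 ms per item gives roughly 13, 23 and 33 ms with Ls, against 5 ms or less with circles. General response speeding would benefit both displays equally, so your key prediction is the arousal × distractor type × set size interaction.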